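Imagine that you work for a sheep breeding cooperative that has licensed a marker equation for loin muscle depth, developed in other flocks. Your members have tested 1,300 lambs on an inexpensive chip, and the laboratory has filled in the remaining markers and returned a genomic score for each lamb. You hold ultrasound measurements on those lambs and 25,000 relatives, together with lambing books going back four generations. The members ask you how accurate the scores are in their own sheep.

Those records began in lambing sheds, where lambs get credited to the wrong parents, and in software that sometimes infers the wrong allele. So a score that is perfectly heritable on paper may show a pedigree heritability below one half.

What should you do? Drop any training animals' records and fit the score alone, with a mean, an animal effect and a residual. Investigate identities, parentage and imputation if heritability falls clearly short of one. Then fit score and muscle depth together by pedigree REML, with fixed effects for depth. Here is the part to remember: estimate both residual variances and, because lambs have both records, the residual covariance. Your accuracy is the genetic correlation, cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for depth and score. Present it alongside score heritability, with standard errors.

Force the score's residual to zero and noise swells var(g), scaling the correlation by roughly the square root of that heritability. Leave out a positive residual covariance and you bias it upward. This reasoning is theoretical, so check it by fitting the constrained version too, but prefer that version only when the estimated residual vanishes.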